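Measure light-evoked unitary responses on the plateau

At mossy fiber to Golgi cell synapses in mouse cerebellar slices, brief light pulses on a channelrhodopsin-expressing terminal are followed by smaller, later and more variably timed currents near threshold than at higher energy. Even with failures excluded, these events are very roughly 40% of the higher-energy amplitude, and reportedly resemble miniature currents in size. They arrive about 7 ms after the pulse, compared with 1–2 ms at higher energy. The usual minimal stimulation approach lowers power until failures are common and treats the remaining events as unitary, which here would underestimate synaptic strength. Results differ between labs, so check your own preparation.

The cause is unproven. Weak light might release less transmitter from the terminal, or the small events might be spontaneous currents counted on failed trials, in which case release could still be all-or-none.

By default, run a recruitment curve at each terminal with inhibition blocked, using a 9 µm spot, 100 µs pulses of 473 nm light at 1 Hz and 80–100 trials per energy. Measure unitary responses on the plateau, where they are larger, stable and tightly timed. The energy needed varies about twentyfold between sites, and about 15% of trials still fail. Plateau responses are reportedly similar in size to electrically evoked ones, although it is unproven that they give the true single-fiber amplitude.

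Where only some fibers express the opsin, a workable way to assess isolation is to move the spot in 2 µm steps, with 1 ms pulses in 15 µM 4-aminopyridine. Confirm that responses vanish beyond about 7 µm from the most responsive point. Do this after measuring amplitudes, since the drug raises excitability and can alter release. The scan cannot exclude a terminal above or below your target.

To check your preparation, interleave 80–100 trials each of no light, near-threshold energy and plateau energy at a few terminals, without 4-aminopyridine. Score them all in the same 10–15 ms window. If small, late events near threshold exceed the no-light rate, light is evoking them, so stay on the plateau. If they occur at the no-light rate, treat them as background, narrow the window and recompute the amplitude of successes.

Run the same check with other synapses, opsins or pulse lengths. Use minimal stimulation only where threshold and plateau successes match in size, and otherwise measure on the plateau.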